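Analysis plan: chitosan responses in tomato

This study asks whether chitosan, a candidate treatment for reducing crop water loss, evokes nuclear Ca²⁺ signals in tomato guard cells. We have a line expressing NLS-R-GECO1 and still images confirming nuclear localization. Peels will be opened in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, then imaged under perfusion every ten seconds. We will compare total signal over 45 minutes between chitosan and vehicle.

A nuclear trace records the cell's reaction to everything in the bath. In Arabidopsis, the 20 µM CaCl₂ of opening buffer can sustain fluctuations even at this potassium concentration. Similar activity in tomato would add false peaks and raise the reference fluorescence, reducing normalized amplitudes.

We will therefore use complete buffer only for opening. The five-minute baseline and both treatments will use that formulation minus CaCl₂, with withdrawal kept brief. A final five minutes in 100 mM CaCl₂ will verify the sensor in silent nuclei.

Support for this choice comes from one laboratory and one nuclear sensor. Before data collection, we will run full-length vehicle recordings in tomato with and without calcium. If traces without it are not flat, we will investigate carryover and focus drift. We will also verify responsiveness. Should chitosan require external calcium, we will compare chitosan plus calcium against calcium restoration alone.

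Traces will be expressed as y = (F − F₀)/F₀, with F₀ averaged over the 30 baseline frames. The primary outcome will be area under the curve, summing (y₁ + y₂)(t₂ − t₁)/2 across successive frames.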